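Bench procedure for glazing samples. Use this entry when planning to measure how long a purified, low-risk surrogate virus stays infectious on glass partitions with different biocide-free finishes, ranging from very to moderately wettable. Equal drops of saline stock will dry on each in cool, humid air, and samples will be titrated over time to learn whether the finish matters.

1. Measure each drop's footprint and report infectious units per wetted area, which governs persistence on plain glass.
2. Do not read equal drops as a test of chemistry alone. They lose infectivity earlier on wettable finishes, probably partly through lower density.
3. Run the two wettability extremes with equal drops and with concentration = target density × footprint / volume, to test whether matching removes the difference.
4. Record drying times and recovery immediately afterward, since matching equalizes neither.

With recovery equal, report whatever difference remains as a drying or finish effect.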